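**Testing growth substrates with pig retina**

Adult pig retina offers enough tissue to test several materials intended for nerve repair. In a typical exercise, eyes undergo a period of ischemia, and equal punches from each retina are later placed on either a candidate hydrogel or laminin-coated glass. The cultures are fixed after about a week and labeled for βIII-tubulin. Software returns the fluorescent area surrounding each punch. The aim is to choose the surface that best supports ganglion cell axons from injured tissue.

Add a stain for the glial marker GFAP, and accept only GFAP-negative fibers as axons. Ischemia encourages Müller cells and astrocytes to migrate from retinal tissue, and some of them express βIII-tubulin. A surface that favors their spread can therefore win on fluorescent area without supporting a single additional axon.

Begin the analysis by imaging tubulin, GFAP, and a nuclear stain around the full perimeter of every attached punch. Axons are thin, unbroken fibers. Glia may be broad and star-shaped, with tubulin concentrated near the nucleus, or they may form long processes rooted in the punch. These processes often show no nucleus, which is why appearance alone is unreliable.

Next, draw a contour 200 µm from the tissue edge. An observer unaware of the substrate counts the tubulin-positive, GFAP-negative fibers that cross it. The marker rule still applies at this distance, because glia may reach the contour. Where the two labels overlap, examine confocal sections for a separate axon traveling along a glial process. Erasing all GFAP-positive pixels would discard such axons.

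Record the glial response as its own result. Divide the GFAP-positive area outside the punch by the area of the punch, and tally cells bearing both markers. Because outgrowth is highly variable, average about five to eight punches per retina on each surface, then compare surfaces within animals. Base the choice of material on the axon counts.

The evidence for this artifact comes from limited work in rats, so its size in pig cultures needs checking. Sort the tubulin signal into axonal, glial, and uncertain portions, and see whether the same surface leads with and without the uncertain portion. Area remains acceptable if the glial share is negligible on both surfaces. Neither measure establishes that a material will support regeneration in vivo.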